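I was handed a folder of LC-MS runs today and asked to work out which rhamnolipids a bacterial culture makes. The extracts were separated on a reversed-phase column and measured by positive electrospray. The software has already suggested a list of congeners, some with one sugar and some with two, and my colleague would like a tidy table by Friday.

The usual first move would be to accept every formula match, or to fold lighter ions into heavier ones as fragments. Either could mislead me, because electrospray apparently adds rhamnose as well as removing it. I'll overlay traces for pairs 146.058 Da apart and count both only where their peaks separate. A faint di-rhamnolipid signal that merely shadows its mono-rhamnolipid goes down as a suspected artifact, and I provisionally keep the lighter compound. Evidence for addition is thin, so I'll check whether similarly concentrated pure mono-rhamnolipid produces that signal here.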